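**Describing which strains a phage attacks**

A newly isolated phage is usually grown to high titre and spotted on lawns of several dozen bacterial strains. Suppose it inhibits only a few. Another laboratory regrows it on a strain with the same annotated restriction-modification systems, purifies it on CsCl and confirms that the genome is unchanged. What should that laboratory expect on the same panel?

It should allow for a very different result. The strain that last produced a phage can shift its spot-test range severalfold, even from about 10% to 70% of a panel. Identical genomes, CsCl purification and matching restriction-modification annotations do not exclude this. Host-dependent DNA methylation, which these checks miss, is the suspected cause. Evidence for shifts this large is limited, and spots do not prove replication. Grow the phage on both hosts, spot the stocks together at equal titre in triplicate, and report each range with its propagation host.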